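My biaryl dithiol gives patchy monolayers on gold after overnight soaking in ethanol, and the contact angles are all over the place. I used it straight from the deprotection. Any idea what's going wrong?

The crude material is my first suspect, since leftover sulfur reagents compete for gold and disulfide oligomers deposit unevenly.

1. Check the NMR for two SH protons, reduce any disulfide with TCEP, and purify. If it came from a 2,2′-bis(methylthio)biaryl and hot thiolate, check the mass too, as you may have the weakly binding dibenzothiophene.
2. Prevent oxidation and precipitation during soaking. Use a fresh, filtered 0.1 to 1 mM solution in degassed ethanol (THF if cloudy), under nitrogen in the dark. Rinse with THF, then ethanol.
3. Clean the gold immediately beforehand with UV/ozone, followed by 20 minutes in ethanol.

Run dodecanethiol on a spare chip in a separate vial. A uniform water angle near 110° clears your gold and handling, though your dithiol will read lower.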